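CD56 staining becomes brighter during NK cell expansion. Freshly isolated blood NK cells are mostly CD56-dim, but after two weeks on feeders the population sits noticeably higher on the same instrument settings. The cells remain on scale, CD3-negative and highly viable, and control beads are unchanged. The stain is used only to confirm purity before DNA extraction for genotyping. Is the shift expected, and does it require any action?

Yes, the shift is expected, and it needs no action. NK cells upregulate CD56 when activated by feeders and cytokines such as IL-2 or IL-15, so a mostly CD56-dim starting population commonly looks uniformly bright after two weeks. The cells also become larger, which adds to the signal, and your unchanged beads argue against instrument drift. None of this affects germline genotyping.

Just make sure the CD3-negative, CD56-positive gate includes the whole brighter population, since one drawn on fresh blood may clip it and understate purity. Then record the percentage among live single cells and go ahead with the extraction.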